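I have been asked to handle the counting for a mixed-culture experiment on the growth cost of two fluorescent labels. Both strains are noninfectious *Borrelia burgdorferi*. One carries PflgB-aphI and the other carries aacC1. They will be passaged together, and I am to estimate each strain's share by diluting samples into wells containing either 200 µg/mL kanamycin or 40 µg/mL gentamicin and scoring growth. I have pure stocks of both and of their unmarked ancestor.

My counts will mean something only if each drug stops the other strain. Kanamycin should do that, since aacC1 is not known to protect against it. The reverse is unsafe. PflgB-aphI can shift the gentamicin minimum inhibitory concentration (MIC) from roughly 20 to roughly 80 µg/mL, so at 40 I could count both strains as the aacC1 strain. I need at least 80, just as I would when transforming a gentamicin marker into that aphI stock.

The evidence for that number is narrow, so I will measure it on our own aphI strain before mixing anything. The ancestor and the aacC1 strain will be my susceptible and resistant controls.

I will prepare duplicate twofold series covering final concentrations of 10 to 640 µg/mL, plus drug-free wells. Into each well go 100 µL of double-strength gentamicin and 100 µL of culture adjusted to 20,000 cells/mL. The plates need at least four days at 34°C under 5% CO2. Then I will examine a minimum of five dark-field views per well and call any swimming spirochete growth. Several days after that, I will look for red medium turning orange or yellow. The lowest concentration with neither motility nor a color change is the MIC.

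My working dose must reach the aphI strain's MIC while staying far below the aacC1 strain's, or I will lose the cells I mean to count. There should be room, as aacC1 usually permits growth at several hundred µg/mL. If I find an MIC of 80, I will try 160, remembering that the doubling is a judgment rather than a validated rule.

In place of a transformation's no-DNA control, I will keep pure aphI cells in that dose, at my heaviest inoculum, for the full incubation. I will also check a sample of positive wells for aacC1 by PCR. If the pure aphI wells grow, I cannot use the gentamicin counts.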